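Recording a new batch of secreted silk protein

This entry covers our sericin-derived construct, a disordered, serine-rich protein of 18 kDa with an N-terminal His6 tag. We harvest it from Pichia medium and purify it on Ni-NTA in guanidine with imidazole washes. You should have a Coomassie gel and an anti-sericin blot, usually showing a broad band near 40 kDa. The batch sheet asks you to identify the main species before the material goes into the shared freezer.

Entering "intact, glycosylated" at this stage could give a fragment the name of the whole protein. O-mannosylated fragments can run well above the full chain's calculated mass, and they can survive denaturing nickel purification after losing the tag. Give steps 2 and 3 priority.

1. Annotate the sequence with basic residues, Ser/Thr-rich regions and histidine clusters, including just three alternating histidines. Yapsins can cut after a single lysine or arginine. A cut that separates the tag from both other features makes a tagless glycosylated fragment a leading candidate. Without clusters, its copurification is less likely.

2. Blot with anti-His and anti-sericin, using N- and C-terminally tagged versions where possible. A band with only the C-terminal tag suggests a missing N-terminus. Inspect the stained gel as well, because small pieces can escape blotting.

3. Send every major band for Edman sequencing, including the top one, and ask about mixed starts. Count the residues from each start to the construct's end and multiply by 110 Da. This is a ceiling, because the other end may also be cut. Peptide mass spectrometry with a nonspecific cleavage search confirms identity, but leader peptides may come from minor species, and long or glycosylated peptides may be missed.

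4. Stain with periodic acid–Schiff and digest with broad-specificity α-mannosidase, since PNGase F cannot remove O-glycans. Include an enzyme-only lane to recognize the enzyme's own bands. If N-glycosylation sites are absent, staining and a downshift support O-mannosylation. Never size the chain from this digest, because sugars may remain and the enzyme may contain proteases.

5. Purify again with protease inhibitors. An unchanged pattern suggests that cutting preceded purification. Resequence material from any protease knockout, because a nearby cut can produce a similar gel.

6. Record an assignment that accounts for the start, both blots, resin binding and small fragments. Describe binding through native histidines as probable unless you have tested it by mutation. Without evidence for both ends, enter the apparent mass, the reactivity and "may be truncated."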